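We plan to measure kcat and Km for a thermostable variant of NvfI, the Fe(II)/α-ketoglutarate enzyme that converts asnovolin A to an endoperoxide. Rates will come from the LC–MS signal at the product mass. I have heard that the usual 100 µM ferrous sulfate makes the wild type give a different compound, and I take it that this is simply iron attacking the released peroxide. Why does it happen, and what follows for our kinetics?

Begin with reactions containing no added iron, using protein purified without EDTA. The reason follows from how the signal arises.

An ion chromatogram records any compound of the selected mass. Supplemented wild-type NvfI gives a stable hemiacetal isomer with exactly the endoperoxide's mass. A rising signal can therefore yield a tidy saturation curve for the wrong compound.

Your explanation, cleavage and rearrangement by free Fe(II), is the best guess, though the extra iron might instead alter the chemistry inside the enzyme. The derivation needs neither to be true. Unsupplemented NvfI has enough metal to work and gives mainly endoperoxide, so that is the condition in which to measure endoperoxide formation.

Your variant could differ in both product and metal retention. Run it with and without 100 µM FeSO₄, compare retention times with the unsupplemented wild-type product, and include a 1 mM EDTA control for metal dependence. Unless the products match, measure initial rates without the supplement, integrate only the endoperoxide peak, and report kcat as an apparent value per total protein.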